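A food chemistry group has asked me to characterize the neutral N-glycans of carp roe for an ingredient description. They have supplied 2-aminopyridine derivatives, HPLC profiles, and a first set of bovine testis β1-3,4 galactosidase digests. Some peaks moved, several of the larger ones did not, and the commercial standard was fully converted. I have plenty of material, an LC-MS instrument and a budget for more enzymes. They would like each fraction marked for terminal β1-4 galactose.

The stationary peaks need the most thought. In zebrafish eggs, the galactose of Lewis x can be capped with another β1-4 galactose. The bovine enzyme leaves that cap on, and the cap stops α1-3,4 fucosidase as well. A glycan could thus survive both treatments while ending in exactly the residue I am seeking. The commercial standard, with galactose on GlcNAc, would give no warning. These are qualitative observations from another fish, so I don't know whether carp does the same, but I can check.

1. I'll assign compositions using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. I'll subtract three core mannoses and one galactose per antenna, then flag leftover hexoses. Free egg glycans often have just one core GlcNAc, which affects my antenna count. Additional mannose or different branching could also account for a surplus.
3. I'll digest aliquots with a β1-4-specific galactosidase beside inactive-enzyme controls, since the existing shifts might reflect β1-3 linkages. Before believing any negative, I must see that enzyme cleave a known Galβ1-4Gal glycan. The *Streptococcus pneumoniae* enzyme is a candidate, but it needs this test too.
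4. Whatever resists will get fucosidase and then galactosidase. Losing 146 Da and then 162 Da would point to ordinary fucosylated antennae.
5. I'll fragment the remaining peaks and any partly digested products. A Hex2HexNAc1dHex1 antenna ion would favor a cap, though it cannot give the linkage.
6. With an enzyme that passed my test, I'll run that enzyme, fucosidase, and galactosidase again, confirming each loss. Without one, I'll need authentic standards or methylation analysis and NMR.

I'll mark a fraction "present" on linkage-specific or independent structural evidence. I'll mark it "absent" only if composition, structure, or digests validated on both capped and fucosylated antennae rule out every peak. The rest will go back to the group as "resistant, unresolved."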